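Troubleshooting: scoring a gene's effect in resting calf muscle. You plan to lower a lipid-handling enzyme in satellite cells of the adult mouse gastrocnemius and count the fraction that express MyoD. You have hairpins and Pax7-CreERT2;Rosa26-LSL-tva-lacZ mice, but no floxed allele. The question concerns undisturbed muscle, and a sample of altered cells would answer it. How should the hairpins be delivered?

Injuring the calf to help a retrovirus enter would give you a MyoD count confounded by regeneration. Injury may be unnecessary. RCAS favors dividing cells, yet intravenous dosing labels enough TVA-expressing satellite cells to score a knockdown in this line's uninjured adult tibialis anterior.

Pilot it in a few TVA-positive and TVA-negative mice. Starting three days after tamoxifen, inject concentrated, titered RCASBP(A) carrying scrambled shRNA and mCherry by tail vein on three consecutive days. Supply EdU continuously during dosing and for several days afterward. Three weeks after the last dose, count labeled Pax7+ cells in both muscles.

Is this sure to work? No. It isn't established for the gastrocnemius, and even tibialis anterior results differ between labs. Nor is it settled that the cells are quiescent when infected.

Go ahead if calf labeling is plentiful enough to score, requires TVA and lies mostly in EdU-negative cells. Otherwise, choose a vector that infects nondividing cells.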